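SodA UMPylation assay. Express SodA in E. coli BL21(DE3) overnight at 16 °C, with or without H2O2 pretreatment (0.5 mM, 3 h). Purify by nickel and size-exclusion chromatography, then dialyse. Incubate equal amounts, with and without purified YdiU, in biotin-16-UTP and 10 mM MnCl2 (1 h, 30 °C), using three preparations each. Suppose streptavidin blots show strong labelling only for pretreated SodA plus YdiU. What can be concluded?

If this result misled you despite clean controls, the likeliest hiding place would be the expression culture, because BL21(DE3) has its own YdiU. Any UMP attached there carries no biotin, so it would be invisible on your blot while blocking sites you later try to label. To produce your pattern, though, host YdiU would have to fill most sites on heavily overexpressed SodA in unstressed cells and leave them free after peroxide. YdiU is associated with stress responses, so prior modification should, if anything, reduce labelling of the pretreated sample. That is an unlikely explanation for your result.

Host YdiU could also copurify with stressed SodA, as could the naturally biotinylated BCCP, which runs near SodA. But either would have to give a strong signal after two columns, and that signal would also appear without added YdiU. Your blank lanes exclude this. Self-labelled YdiU runs at roughly twice the mass of a SodA subunit, so it is easily distinguished.

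What the controls cannot see is how the treatment changed SodA. Peroxide in a living culture can alter metal loading and folding as well as oxidize residues. Size exclusion and dialysis make residual peroxide or gross aggregation poor explanations, but subtler changes would survive. These would be mechanisms for the effect, and would mislead you only if you claimed that a particular oxidation was responsible.

You can conclude that SodA from peroxide-treated cells is a much better substrate for YdiU-dependent UMPylation in vitro, through some change that persists through purification. The experiment does not identify that change, show an effect on dismutase activity, or establish that the modification occurs in cells, where free manganese is far below 10 mM. Mass spectrometry and metal analysis of the two preparations would be the natural next steps.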